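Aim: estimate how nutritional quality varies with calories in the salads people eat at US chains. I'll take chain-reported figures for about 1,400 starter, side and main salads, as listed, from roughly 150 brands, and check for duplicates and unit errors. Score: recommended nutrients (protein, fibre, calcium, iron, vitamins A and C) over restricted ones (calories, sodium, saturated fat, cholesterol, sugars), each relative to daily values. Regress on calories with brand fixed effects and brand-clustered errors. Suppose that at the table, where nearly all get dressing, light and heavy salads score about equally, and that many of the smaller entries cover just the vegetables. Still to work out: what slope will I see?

I will see a negative slope, probably a clear one, even though the slope for salads as eaten is about zero. The listed figures will make lighter salads look nutritionally better than they are at the table.

The cause is that missing dressing is concentrated among the small entries. Plain vegetables supply vitamins A and C and fibre with very little of the restricted nutrients, so their denominator is tiny and their score is very high. As a rough example, a 20-calorie bowl of vegetables might total 6 percentage points of daily value across the restricted nutrients. A 150-calorie dressing could add about 35 points while barely changing the numerator, cutting the score around sevenfold. Leaving it out moves an entry towards both lower calories and a higher score, and many such entries will tilt the whole line.

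Brand fixed effects will not remove this, because undressed sides and dressed mains appear on the same menu. Clustering changes only the standard errors, and the entries will pass my duplicate and unit checks because they are accurate for what they describe. Having calories in the denominator does not force a negative slope, since scaling up a whole salad leaves the ratio unchanged.

I need to code dressing status, add a serving of the brand's usual dressing wherever it is omitted, and refit with salad type included. Entries listed with dressing provide a cross-check. I expect both analyses to flatten the slope towards zero.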